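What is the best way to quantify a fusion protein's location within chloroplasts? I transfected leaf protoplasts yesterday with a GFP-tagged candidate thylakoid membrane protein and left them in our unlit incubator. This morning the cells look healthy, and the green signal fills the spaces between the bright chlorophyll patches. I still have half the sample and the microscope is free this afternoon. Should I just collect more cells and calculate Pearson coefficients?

Put some of the remaining cells under growth lights for five hours first, keeping the rest dark. An unlit night allows import but can hold up thylakoid delivery, so extra images might only measure a stalled protein more precisely. Adding cycloheximide to an aliquot as the lights go on tests whether existing protein moves.

That rescue is not well documented, so follow it with a proper pair of plates. Give freshly transfected cells in W5 either 12 hours of light or 12 hours of darkness at 22 °C. For overnight runs, reverse the donor plants' light cycle, which gives more healthy cells. Include a soluble stromal control in each condition and co-transfect an inner envelope marker, because chlorophyll alone cannot separate those two compartments.

Then calculate correlations with chlorophyll and the envelope marker for roughly 16 cells per condition. Against chlorophyll, expect about zero for stroma and 0.7 for thylakoids. Use the lit result if your fusion shifts and the stromal control does not. The effect rests on one protein, and if your plates match, either is fine.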